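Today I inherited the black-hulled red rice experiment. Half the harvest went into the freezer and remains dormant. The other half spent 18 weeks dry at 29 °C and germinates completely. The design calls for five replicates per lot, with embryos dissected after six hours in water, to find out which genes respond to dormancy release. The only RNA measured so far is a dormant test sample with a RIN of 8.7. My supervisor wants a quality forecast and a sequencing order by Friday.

A forecast of 8.7 for all ten samples would probably be about two units too high for five of them. Warm afterripening can lower RNA integrity without hurting germination, and six hours in water is unlikely to undo that. I will write 8 to 9 for dormant embryos and 6 to 7 for afterripened ones, then pilot both, because this rule has little backing across genotypes.

The order must allow RINs around 6 and specify the same degradation-tolerant preparation throughout. Otherwise, a cutoff of 7 could cost me the comparison.

I will run the lots in parallel and accept a uniform drop confined to the stored seeds. I will investigate only if dormant samples slip, replicates disagree or readings sink well below 6.

Since RIN will be tangled with dormancy, statistical correction could remove the biology. I will add a week of imbibition at 10 °C for both lots, confirm that nothing germinates, and see whether detected genes, abundant transcripts and clusters simply follow RIN. I will also flag increased fermentation or respiration as possible storage recovery.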